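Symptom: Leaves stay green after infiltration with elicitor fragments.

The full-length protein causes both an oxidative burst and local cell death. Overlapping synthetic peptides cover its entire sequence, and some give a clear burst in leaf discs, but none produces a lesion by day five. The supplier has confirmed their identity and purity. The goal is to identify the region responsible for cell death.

Remedy: Free peptides can miss death activity that the same segments show on a carrier. Express the burst-positive region and its truncations behind His-tagged maltose-binding protein (MBP), purify them and leave the carrier attached. Infiltrate at equal molarity, well above the parent's half-maximal dose, for example 1 µM. Include MBP alone and the full-length fusion on each leaf. Call a segment inactive only if its mass-verified fusion repeatedly matches MBP while a longer fusion kills. Evidence comes from one protein family, so compare your core in both formats.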